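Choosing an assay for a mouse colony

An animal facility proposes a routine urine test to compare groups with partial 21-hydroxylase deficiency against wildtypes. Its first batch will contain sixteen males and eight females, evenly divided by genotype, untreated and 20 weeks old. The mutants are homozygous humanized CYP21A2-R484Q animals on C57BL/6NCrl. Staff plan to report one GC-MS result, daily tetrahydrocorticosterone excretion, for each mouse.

Two thirds of this batch are male, and urinary tetrahydrocorticosterone can be undetectable in males even without the mutation. The proposed test could therefore distinguish genotypes only among the females. By contrast, accumulating progesterone yields a tetrahydroprogesterone with three additional hydroxyls that increases in mutants of both sexes.

Check this with full-scan GC-MS on 24-hour urine from three or four mice per sex and genotype, keeping conventional metabolites in the panel and using same-sex controls. Once separation is confirmed, report the hydroxylated metabolite first and reserve tetrahydrocorticosterone for supporting the female results.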